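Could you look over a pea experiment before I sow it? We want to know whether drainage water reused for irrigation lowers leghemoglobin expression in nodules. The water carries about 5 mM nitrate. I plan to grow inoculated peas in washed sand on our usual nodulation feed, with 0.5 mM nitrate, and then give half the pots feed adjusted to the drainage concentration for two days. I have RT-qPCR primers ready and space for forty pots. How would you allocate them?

First take the nitrate out of the starting feed. A concentration that lets nodules develop may still suppress leghemoglobin, leaving your controls partly repressed and making the drainage dose seem milder than it is. In Lotus, expect a short exposure to 0.5 mM to cost very roughly half the transcripts, depending on the gene. That evidence is limited and may not carry over to pea, so build in a check.

Grow 32 pots without nitrogen from inoculation, confirming that the nodules are pink and the shoots green. Two days before harvest, assign eight each to no addition, 0.5 mM KNO₃, 5 mM KNO₃ and 5 mM KCl. Keep the other eight on your usual feed throughout to learn what prolonged exposure does.

Collect all nodules at the same age. Quantify each leghemoglobin gene separately against two stable references, and express the results relative to the no-addition pots, which the KCl pots should resemble. The fraction lost to the low dose is 1 − (expression at 0.5 mM / expression at 0 mM). Measure fixation separately before advising growers.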